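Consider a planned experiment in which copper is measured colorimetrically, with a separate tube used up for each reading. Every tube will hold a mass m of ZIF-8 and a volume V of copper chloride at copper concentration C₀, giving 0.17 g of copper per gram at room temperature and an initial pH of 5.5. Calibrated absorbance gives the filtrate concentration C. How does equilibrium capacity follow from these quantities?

Most people would read tubes at 30 minutes and call the uptake a minimum. Conservation of copper gives q(t) = [C₀ − C(t)]V/m, so

q(early) − q(final) = [C(final) − C(early)]V/m.

The early value is thus an overestimate whenever dissolved copper ends up higher, and replication cannot cancel that difference. ZIF-8, being unstable here, can produce such a rise by releasing captured copper. Laboratories' results disagree, so test for it with tubes stopped at intervals from 10 minutes to 24 hours. Continue until C is constant, and use that concentration for capacity.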